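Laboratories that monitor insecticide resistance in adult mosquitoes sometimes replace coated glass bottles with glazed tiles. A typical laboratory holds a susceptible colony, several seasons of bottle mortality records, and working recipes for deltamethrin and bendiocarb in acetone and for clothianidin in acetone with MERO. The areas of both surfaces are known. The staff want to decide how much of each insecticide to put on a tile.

The MERO in the clothianidin recipe is the decisive detail. Insecticides in plain acetone transfer roughly at equal dose per area, but those requiring this adjuvant can be about 10–200 times less potent on tiles. Scaling by area alone therefore makes susceptible mosquitoes appear resistant.

Settle the adjuvant first, because it affects clothianidin far more on tiles than in bottles. Begin at 2000 ppm, confirming that MERO alone is tolerated. Then expose the susceptible colony to fivefold dilutions from 500 to about 0.006 mg/m². With 1.125 ml on a 15 × 15 cm tile, the dose in mg/m² is 50 times the concentration in mg/ml. Dry for one hour, expose for 30 minutes and score at 24 hours.

Add doses where mortality rises, and verify a plateau near 100% on independently coated batches. Twice the concentration that kills 99.9% gives a provisional discriminating dose, provided that MERO, volume and timings stay fixed.

The evidence is narrow and no tile doses are validated. Run susceptible controls and standard bottles beside field samples, and base formal reports on standard assays.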